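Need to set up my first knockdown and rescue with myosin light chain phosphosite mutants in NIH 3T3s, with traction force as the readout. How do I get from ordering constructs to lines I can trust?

I'd make stable lentiviral rescue pools, then knock down transiently to limit adaptation.

- Order siRNAs covering Myl9, Myl12a and Myl12b, since they can compensate for each other.
- Order siRNA-resistant wild type, T18A/S19A and T18D/S19D with C-terminal GFP, plus GFP alone. Sequence the final preps.
- Transduce at an MOI near 0.3, sort for matched, near-endogenous expression, test for mycoplasma and freeze early.
- Confirm at least 80% knockdown at 72 hours by blotting total light chain (endogenous 20 kDa, fusion 47 kDa).
- Measure about 30 cells per condition in three experiments on fibronectin-coated gels near 10 kPa, excluding binucleate cells.

Trust the lines once knockdown lowers traction relative to nontargeting siRNA and wild type restores it. The aspartate mutant mimics phosphorylation imperfectly, so it may only partly rescue.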